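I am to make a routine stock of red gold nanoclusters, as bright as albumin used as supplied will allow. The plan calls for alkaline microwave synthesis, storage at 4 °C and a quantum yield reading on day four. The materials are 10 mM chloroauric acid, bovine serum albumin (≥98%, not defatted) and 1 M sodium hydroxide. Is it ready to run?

Everything rests on one bottle of a natural product, which makes me pause. Powders sold under one name can perform differently because purification leaves different minor components behind. That would cost me light here if the albumin were of lower purity or had been stripped of its fatty acids. These modestly raise the yield, probably by making the clusters' surroundings more rigid or less polar. Giving defatted albumin six palmitic acids per molecule adds about a quarter, even just after synthesis.

But the listed grade is highly pure and still has its fatty acids, so it is already the right one to use as supplied. I'll mix 1 mL each of 40 mg/mL albumin and gold solution for 90 seconds, add 0.2 mL of alkali, stir another 90 seconds, microwave at 150 W for 10 seconds and rest it for 20 minutes.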